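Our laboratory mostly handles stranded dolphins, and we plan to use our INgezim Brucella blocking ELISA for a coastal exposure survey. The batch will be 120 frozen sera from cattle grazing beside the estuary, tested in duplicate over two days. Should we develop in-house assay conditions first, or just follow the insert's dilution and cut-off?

A livestock blocking kit in a marine laboratory does make me check what is going into the wells. Such assays read any interference with binding as antibody, so settings that suit one species can give false positives in another. With dolphins, this kit overcalls at 1:5 and 1:10, probably because concentrated serum blocks nonspecifically or cross-reacts, and 1:20 is provisionally used instead.

That problem requires a mismatch between the serum tested and the serum for which the settings were established. Yours come from cattle, which the kit was made for, so there is no mismatch. Follow the insert: use its bovine dilution, include the supplied controls and apply the stated cut-off.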